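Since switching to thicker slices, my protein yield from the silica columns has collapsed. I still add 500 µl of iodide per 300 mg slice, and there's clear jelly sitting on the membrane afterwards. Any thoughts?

That jelly is almost certainly agarose that either never dissolved or set again on the column, trapping protein and blocking the membrane. Your 500 µl per 300 mg is only about 1.7 volumes, against at least three even for a dilute gel. Thin slices probably let you get away with it, but thick ones dissolve more slowly.

Weigh each slice, since thicker ones may be heavier than you assume, and chop it into 1 to 2 mm pieces. Dilute to about 0.6% agarose or less, with final concentrations of 5 M sodium iodide and 1 M NaCl for good binding. For 300 mg of a 5 to 10% gel, use 3 ml of 7.5 M iodide and 1.2 ml of 3.75 M NaCl. Heat at 55 °C, mixing often, just until no clear lumps or swirls remain, usually 10 to 15 minutes. Load it warm in portions, then rinse with warm binding solution before washing with absolute ethanol. Scale up any other binding additives to match.

To check, let a little of the melt cool to room temperature. Lumps from the outset mean it needs finer chopping or more time, while setting on cooling means too little iodide. If it only gels when you add alcohol, agarose is precipitating, so use less gel per column.

You may rescue the clogged columns by incubating with warm iodide, spinning and loading that liquid onto a fresh column. Elute the original too. If you don't already, add fresh DTT or β-mercaptoethanol to about 1% before any heating, since protein heated without it tends to resist elution. If yields stay low, return to thin slices and pool the eluates.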